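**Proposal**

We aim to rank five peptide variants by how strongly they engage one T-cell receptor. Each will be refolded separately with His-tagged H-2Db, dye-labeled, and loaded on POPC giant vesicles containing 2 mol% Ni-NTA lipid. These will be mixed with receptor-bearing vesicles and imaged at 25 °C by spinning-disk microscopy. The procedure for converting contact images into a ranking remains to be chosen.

**Review**

This design compares separately made reagents while supposing that they differ only in binding the target. They may also differ in binding themselves. A membrane can magnify such a tendency, probably by packing and orienting molecules until weak bonds support each other.

Contacts between two H-2Db vesicles could thus raise every score, and perhaps unequally. A poor ligand from a sticky preparation might outrank a good one.

The proposal should state that refolded, labeled class I peptide-MHC can produce adhesion and contact enrichment with no receptor, unlike many proteins anchored the same way. Because refolding or dye may contribute, one variant's baseline cannot stand for all five. Image each alone at the assay loading, with CD2 alone as a negative control. Use background-subtracted contact intensity divided by the sum of both free membranes, confirming that a lipid dye gives about 1.

Then label the receptor vesicles distinctly and rank the variants on ligand–receptor contacts only, averaging at least three preparations. Report each variant's self-binding value alongside, and do not discard a batch merely because that value exceeds 1.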